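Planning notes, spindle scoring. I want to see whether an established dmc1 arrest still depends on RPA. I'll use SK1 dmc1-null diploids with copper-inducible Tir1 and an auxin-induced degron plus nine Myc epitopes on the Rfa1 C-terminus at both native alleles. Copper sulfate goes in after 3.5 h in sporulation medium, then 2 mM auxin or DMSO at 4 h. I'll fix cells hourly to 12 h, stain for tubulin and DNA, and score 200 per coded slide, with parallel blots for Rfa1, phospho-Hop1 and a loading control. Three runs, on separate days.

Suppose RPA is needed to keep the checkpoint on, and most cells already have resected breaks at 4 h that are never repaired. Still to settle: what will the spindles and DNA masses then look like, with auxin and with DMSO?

Without Dmc1, resected breaks persist, and Mec1 signalling through Hop1 and Mek1 keeps Ndt80 inactive. If RPA sustains that signal, removing Rfa1 should allow prophase exit despite the breaks.

Both arms carry tagged Rfa1 and receive copper, but a tag defect would not simply cancel: if it abolished arrest, both would divide and conceal the dependence. That would require a substantial loss of function, whereas a strain growing and replicating with only tagged copies of this essential protein retains considerable activity. Slight leakiness is more plausible, and the DMSO spindles and phospho-Hop1 blots would expose it.

Auxin-treated cells also lose RPA's replication function, which could leave late cells with unfinished chromosomes. Most already have resected breaks at 4 h, however, and are therefore largely past replication, so this should affect a minority. Nor should broken DNA prevent division altogether. Centromere-bearing pieces can still attach and move, although acentric pieces will lag.

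With DMSO, most cells should therefore remain in prophase through 12 h, with one DNA mass, a single tubulin focus or monopolar array, and sustained phospho-Hop1. With auxin, Rfa1 and phospho-Hop1 should fall, followed over the next few hours by bipolar meiosis I spindles, elongation and paired meiosis II spindles. DNA should separate into two and then roughly four masses, often unequal, with trailing material and extra fragments. Spindles and DNA are best tallied separately, since ragged divisions make nuclear counts less reliable.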